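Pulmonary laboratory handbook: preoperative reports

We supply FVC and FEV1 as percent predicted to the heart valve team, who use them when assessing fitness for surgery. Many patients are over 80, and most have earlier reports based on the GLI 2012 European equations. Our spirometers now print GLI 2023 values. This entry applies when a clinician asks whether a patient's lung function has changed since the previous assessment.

The usual approach is to compare printed percentages, allowing for a small rise under the pooled reference. That allowance can point the wrong way. GLI 2023 used age-independent ancestry weights and apparently built the increasingly European makeup of its oldest data into its age curve. Having been refitted, it can exceed all the 2012 predictions.

1. Calculate both predictions for the patient's sex, age and height, because these decide the direction. At average height, GLI 2023 FVC is higher beyond about 78 in women and 91 in men, so percent predicted drops. Tall patients reach this point sooner.
2. Restate earlier results as old percentage × old prediction / new prediction, using age and height at that visit. This removes the step caused by the software.
3. Show liters too, because the flatter curve can make z scores slide in someone aging exactly as GLI 2012 expects.
4. Check the trend with GLI 2012 Other, which keeps the earlier trajectory without assigning ancestry. Send both versions if interpretations differ, since GLI 2023 is recommended but neither is well supported in extreme old age.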